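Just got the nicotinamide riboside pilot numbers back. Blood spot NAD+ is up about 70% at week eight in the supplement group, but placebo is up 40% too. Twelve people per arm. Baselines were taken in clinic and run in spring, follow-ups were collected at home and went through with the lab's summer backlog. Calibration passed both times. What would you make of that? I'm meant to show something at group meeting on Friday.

I'd suspect a handling or batch effect, since collection setting, storage and run all changed with timepoint. Passing calibration won't exclude that. Your best estimate is the between-arm difference, roughly 21% (1.7/1.4), provided both arms were handled alike.

Before Friday:

1. Ask whether the backlog waited as water eluates. Their NAD+ can rise even at -20 °C, probably through surviving enzymes, and too variably to correct.
2. Compare blood QCs and stock preparation between runs, because a degraded summer standard would inflate everything.
3. Inspect cards and storage records. Larger or double-spotted home drops can read high, as can follow-ups if baselines degraded. Summer heat should lower NAD+ on cards.
4. Freshly extract spare pairs together if possible, remembering that cards lose NAD+ and baselines are older.
5. Check placebo allocation and supplement use.

Show individual paired results and the baseline-adjusted group difference with its confidence interval, calling it preliminary. Next time, standardise collection and storage, add two volumes of acetonitrile before freezing water eluates, and run each person's samples together.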